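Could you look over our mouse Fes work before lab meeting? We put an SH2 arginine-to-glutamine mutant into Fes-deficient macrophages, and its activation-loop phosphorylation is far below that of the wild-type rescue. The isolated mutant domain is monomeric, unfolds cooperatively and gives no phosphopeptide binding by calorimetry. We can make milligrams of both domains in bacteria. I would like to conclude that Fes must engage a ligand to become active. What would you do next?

Use that bacterial expression to see whether the glutamine also affects the face of the SH2 domain that activates Fes. Your controls would look the same either way. Such coupling is known for only one other substitution, so yours needs its own test.

Label both domains with ¹⁵N, dialyse them into the same buffer, and run peptide-free ¹H-¹⁵N HSQC spectra at equal concentration and temperature. Assign the peaks, using double-labelled protein if necessary. Work out Δδ = √[ΔδH² + (0.14 × ΔδN)²] along the backbone, noting vanished signals and shifts exceeding background by around two standard deviations.

Most importantly, see where these fall in the active Fes structure. A cluster limited to the pocket backs your conclusion. Spread into the kinase contact leaves the macrophage result ambiguous, without proving that the contact has loosened. You would then say that an intact pocket is necessary and apparently linked to the interface.

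To go further, seek a pocket substitution that spares that face, or measure peptide stimulation of purified normal Fes. An SH2 contact mutant that still binds normally will show what interface damage alone does.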